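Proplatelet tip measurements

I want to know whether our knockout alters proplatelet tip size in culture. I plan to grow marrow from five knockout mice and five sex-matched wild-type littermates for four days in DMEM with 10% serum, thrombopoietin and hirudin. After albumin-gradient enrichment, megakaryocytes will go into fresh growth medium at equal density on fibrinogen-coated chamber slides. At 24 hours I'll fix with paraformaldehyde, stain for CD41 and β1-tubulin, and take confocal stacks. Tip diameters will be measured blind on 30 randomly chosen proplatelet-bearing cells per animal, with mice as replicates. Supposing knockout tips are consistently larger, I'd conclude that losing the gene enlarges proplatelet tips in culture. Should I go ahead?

Let's follow a megakaryocyte from the marrow to the slide. It spends four days maturing with thrombopoietin, in serum that could carry enough thrombin to activate it, but hirudin covers that risk. It then settles through albumin, which may shear off early extensions or briefly cool it. That would matter if we measured immediately, but it gets a full day in fresh growth medium to recover and extend new proplatelets.

On the slide, its integrins engage fibrinogen, so a knockout that changes adhesion could change tip shape. That would still be a real effect of losing the gene in this culture, and we aren't claiming a mechanism. Equal plating density also makes crowding an unlikely explanation.

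Timing deserves a closer look, because young extensions tend to be thick, and slower cells could have larger tips at a given moment. However, cells start extending at different times, so by 24 hours we should be sampling a spread of stages. Choosing only proplatelet-bearing cells also separates tip size from failure to form proplatelets. Altered pace could be how the gene acts, but that wouldn't overturn a description of these cultures.

Finally, the cell meets fixative. Prolonged chilling could dismantle its microtubule coils, and rough pipetting could tear off tips, but nothing in the plan calls for either. Any fixation shrinkage should be broadly similar between genotypes. Tips are roughly two to four micrometres across, comfortably within confocal resolution, and stacks let us find their widest plane and distinguish attached ends from shaft swellings or released fragments. CD41 gives us the outline even if the knockout disturbs β1-tubulin.

I would go ahead as planned. I'm fairly confident that the risk of handling creating a false difference is low, and consistently larger tips across the knockout mice would support your conclusion as worded, for these culture conditions.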